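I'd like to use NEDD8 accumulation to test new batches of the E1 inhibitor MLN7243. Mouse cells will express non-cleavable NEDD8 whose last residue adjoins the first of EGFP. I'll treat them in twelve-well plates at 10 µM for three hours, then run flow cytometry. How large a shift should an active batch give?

That depends on how much light each rescued molecule emits, which is uncertain when two domains meet end to end. One can keep the other from becoming fluorescent, probably by obstructing folding or chromophore formation. A large change in abundance then makes a small change in signal.

An active batch should build up plenty of your fusion, but expect the histogram to move only a little. You might throw away perfectly good inhibitor.

In mammalian cells this direct NEDD8 fusion is nearly dark, at roughly a fifth of the brightness of an ordinary destabilized GFP. Rebuild it with an eight-residue spacer, a length that can restore fluorescence without sacrificing fast degradation. Using a trusted batch, measure treated and untreated cells by both flow and blot. Divide the fluorescence difference by the band difference, and do likewise for a bright destabilized GFP on the same membrane. If yours remains severalfold dimmer, change the spacer or judge batches by blot.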